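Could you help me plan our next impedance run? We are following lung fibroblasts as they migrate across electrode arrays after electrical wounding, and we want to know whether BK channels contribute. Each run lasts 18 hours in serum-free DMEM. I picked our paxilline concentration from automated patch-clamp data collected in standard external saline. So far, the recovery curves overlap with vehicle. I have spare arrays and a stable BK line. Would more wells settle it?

An impedance curve tests a channel's role only to the extent that the channel was blocked in the well. Blockers can lose much of their saline potency within minutes in medium, serum-free or otherwise, and extra wells cannot reveal that.

Start at the patch instrument. Make a paxilline series from your present dose to several tens of times higher. Prepare each in fresh saline, in DMEM warmed for 15 minutes, and in DMEM left on fibroblasts for 18 hours. Apply them to your BK line alongside matching drug-free solutions. Percentage block is 100 × (1 − current with paxilline / current without it).

Next, repeat the wounding with doses reaching strong block in the 18-hour samples, and see whether slower recovery tracks that block. Evidence for this loss is limited, so your present dose may prove adequate. If you do go higher, include a second blocker, cell counts, and BK-negative cells carrying related channels.

Until strong block in incubated DMEM is confirmed, describe the overlapping curves as inconclusive.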